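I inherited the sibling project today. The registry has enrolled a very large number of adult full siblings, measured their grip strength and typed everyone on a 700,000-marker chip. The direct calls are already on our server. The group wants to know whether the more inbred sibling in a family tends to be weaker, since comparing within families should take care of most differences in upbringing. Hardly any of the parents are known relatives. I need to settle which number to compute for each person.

Harmful recessives seem mostly rare, and long homozygous runs capture them even when untyped. That holds between siblings too. I'll sum each person's autosomal runs over 1.5 Mb, divide by 3,000 Mb to get F_ROH, and regress within-family grip deviations on F_ROH deviations, adjusting for age and sex.

I would have reached for F_UNI, but chance matches at common SNPs would dilute its slope to about var(F_ROH)/var(F_UNI) of the F_ROH slope, using within-family variances. Other groups report mixed results, so I'll also fit both together and see whether F_ROH keeps the effect.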